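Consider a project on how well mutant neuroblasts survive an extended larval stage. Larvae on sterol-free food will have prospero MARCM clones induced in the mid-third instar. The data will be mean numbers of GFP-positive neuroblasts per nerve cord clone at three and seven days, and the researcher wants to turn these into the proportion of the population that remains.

A neuroblast enters the data only if it is both present and labelled. Let N be the number present and f the labelled fraction. The green count is G = fN, which makes G a lower bound on N. Between the two days,

G7/G3 = (N7/N3) × (f7/f3).

The green ratio thus measures net persistence, N7/N3, only if f is constant. In these clones, however, many neuroblasts lose GFP by day seven while remaining Miranda-positive. G can fall without any cell dying.

Separating the factors requires a count independent of GFP. Stain for Miranda on both days and read it unmasked. That count includes normal neuroblasts, so locate those in uninduced siblings of matching age and diet.

If induction-specific clusters gain unlabelled cells, first try estimating N by inducing sparsely and counting contiguous extra Miranda-positive cells. Then calculate f = G/N for each day.

Report N7/N3 with both labelled fractions, and if N itself declines, test for death and differentiation.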